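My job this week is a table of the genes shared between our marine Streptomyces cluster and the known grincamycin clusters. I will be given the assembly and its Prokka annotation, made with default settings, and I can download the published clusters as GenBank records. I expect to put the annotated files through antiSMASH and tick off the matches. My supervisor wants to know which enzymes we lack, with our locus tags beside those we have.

Reusing the annotations is the obvious route, but it could leave false blanks. Default Prokka drops genes overlapping a predicted RNA, even on the opposite strand, and antiSMASH accepts the shortened list. The oxygenase-reductase gene gcnM disappears this way in some angucycline clusters.

I will therefore use bare FASTA for our strain and every reference, running antiSMASH with `--genefinding-tool prodigal`. Then I can match by protein similarity and order, check blanks with tblastn and add locus tags by coordinates and strand. Any recovered gene with close homologues gets a tick and a conflict note.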